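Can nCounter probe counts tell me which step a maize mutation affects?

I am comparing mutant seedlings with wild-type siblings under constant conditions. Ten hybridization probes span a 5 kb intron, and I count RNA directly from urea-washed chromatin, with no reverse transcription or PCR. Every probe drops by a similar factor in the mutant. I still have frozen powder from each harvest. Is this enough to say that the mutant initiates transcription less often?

Not yet. Faster splicing should make the ratio fall toward the 3' end if all the RNA is nascent, but probes also count excised introns that survive the wash. If these lariats are slowly degraded 5' to 3', their 3'-weighted signal can cancel the nascent gradient. That is unlikely in typical long mammalian introns, but you cannot assume the same for maize.

1. Run the same probes on total RNA from your powder, calibrating them against an equimolar standard.

2. Inspect the wild-type total profile before taking ratios. A 5'-to-3' decline means that lariat degradation outpaces elongation, so a rising mutant/wild-type total ratio points to slower splicing. If the wild-type profile climbs, a rising ratio points to faster splicing. Initiation alone leaves both fractions' ratios flat.

3. Constrain elongation by polymerase profiling. Divide termination-window reads by gene-body reads. The fold change in this index estimates the speed change if termination dwell time is constant.

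4. Fit both ratio profiles using S(x) = F × [(L − x)/v + 1/ks + f × x/kd]. Here x is position, L is intron length, F is productive initiation rate, v is elongation speed, ks is processing rate and kd is lariat degradation speed. Fix f at 1 for total RNA. Estimate one chromatin retained fraction f for both genotypes, plus the fold changes in F and ks. Use replicate errors, vary the baseline rates and inspect the posteriors.

5. Fit total RNA alone and predict chromatin with f = 0. A predicted decline that your counts lack suggests retention. This check matters because the evidence for retention is thin and indirect.

6. Compare spliced/unspliced ratios, which equal splicing rate divided by mRNA decay rate, and measure mRNA half-life in both genotypes.

The model assumes steady state, little termination within the intron and unchanged lariat degradation, so test whether slower degradation also explains a rising ratio. Trust the direction of a processing change more than its size.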